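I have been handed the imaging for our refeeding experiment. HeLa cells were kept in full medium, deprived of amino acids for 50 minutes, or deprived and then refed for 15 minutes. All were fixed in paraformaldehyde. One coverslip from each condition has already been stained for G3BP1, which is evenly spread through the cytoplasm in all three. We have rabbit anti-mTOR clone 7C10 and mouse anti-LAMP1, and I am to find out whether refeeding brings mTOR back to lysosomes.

The usual approach is to co-stain with one mTOR antibody, and its weakness is that one antibody can overlook a whole pool. That matters when cells form stress granules, as they do after arsenite. There, 7C10 shows lysosomal mTOR, and seeing the granule pool takes another antibody, such as sc-1549-R, on a parallel coverslip.

Does that apply to my samples? G3BP1 is diffuse in every condition, so I have no granules to account for. My question is about lysosomal recruitment, which 7C10 reports well. I will go ahead with that antibody alone.

1. I will permeabilize the remaining coverslips with Triton, block them, and stain them together with 7C10 and anti-LAMP1, followed by species-specific secondary antibodies. A spare coverslip without primaries will show the background.
2. I will choose fields in the LAMP1 channel, so that the mTOR pattern cannot sway me, and collect confocal images at fixed settings without saturation.
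3. For each cell, I will make a LAMP1 mask and define a region of nearby cytoplasm that excludes the nucleus and other lysosomes.
4. After subtracting background, I will divide the mean mTOR intensity inside the mask by the mean in that nearby region.
5. I will compare this ratio among fed, deprived and refed cells, treating independent experiments as the replicates.
6. If our staining has not yet been validated, I will confirm that mTOR knockdown removes the signal.

If refeeding recruits mTOR, the ratio should drop toward one during deprivation and rise again when amino acids return. I will describe the result as lysosomal mTOR enrichment, since a claim about intact mTORC1 would also need Raptor staining. The two primary antibodies we already have are enough for the question I was given.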